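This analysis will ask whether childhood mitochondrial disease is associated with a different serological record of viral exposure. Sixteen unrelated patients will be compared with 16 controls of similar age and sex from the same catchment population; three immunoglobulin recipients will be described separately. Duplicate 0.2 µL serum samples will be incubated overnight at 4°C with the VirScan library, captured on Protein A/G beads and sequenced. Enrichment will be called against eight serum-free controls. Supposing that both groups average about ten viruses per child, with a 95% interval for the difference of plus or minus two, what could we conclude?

Because serum is loaded by volume, the amount of IgG entering each reaction will vary between children, and a low concentration could leave weak responses undetected. For this to create a false match, however, patients would need both substantially less IgG and more viral exposure, with the two effects nearly cancelling. At ordinary childhood concentrations, 0.2 µL supplies roughly 1 to 2 µg, and modest variation is unlikely to erase recognition of a virus represented by several strongly enriched peptides. Immunoglobulin recipients, who are the likeliest to have marked deficiency and who carry donor antibodies, are already outside the comparison. We will therefore read the counts at face value.

An average of about ten viruses in each group will be reported as no detectable association between mitochondrial disease and the overall breadth of the antiviral antibody record. The interval is compatible with patients recognising up to about two more or two fewer viruses than controls, or roughly 20% either way. It argues against a large difference, such as a halving or a 50% increase, while leaving a difference of one virus unresolved.

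This conclusion applies to the total per child. Frequencies of individual viruses will be presented descriptively, since 16 children per group can reveal only large differences, and the counts do not measure the timing or severity of infections. We would conclude that these patients have serological evidence of about as many viruses as comparable children in their community.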